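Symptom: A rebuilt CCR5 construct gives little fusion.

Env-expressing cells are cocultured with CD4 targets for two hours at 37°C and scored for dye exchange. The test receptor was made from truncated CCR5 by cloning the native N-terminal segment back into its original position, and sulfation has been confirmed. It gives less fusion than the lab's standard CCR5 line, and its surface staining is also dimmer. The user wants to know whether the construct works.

Most people would first match surface expression and repeat the 37°C coculture, and that is correct here. The schedule becomes suspect when the N-terminus is supplied as a separate, soluble peptide. Engagement of the truncated receptor then seems slow and peptide-dependent, and it benefits from two hours near 27°C with peptide present throughout before warming. In this construct, the segment is part of the receptor again, so that step is absent. Sort or titrate to comparable staining, run the ordinary assay, and compare the fused fractions.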